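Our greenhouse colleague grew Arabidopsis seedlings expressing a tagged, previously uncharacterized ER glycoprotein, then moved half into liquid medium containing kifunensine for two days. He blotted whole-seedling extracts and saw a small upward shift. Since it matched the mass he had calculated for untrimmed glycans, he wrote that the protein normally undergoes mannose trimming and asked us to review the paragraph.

The matching mass is insufficient, because an uncleaved signal sequence adds a comparable 2–4 kDa and this protein's cleavage efficiency is unknown. Overexpressed mammalian EDEM1 can keep a shift after extended kifunensine treatment despite deglycosylation, possibly through delayed cleavage. Whether plant proteins do so is uncertain.

He should compare both denatured extracts on one gel before and after complete deglycosylation. PNGase F is suitable unless the glycans carry plant core α1,3-fucose. Bands that converge support his paragraph. A remaining gap means something else contributes, and only the portion lost belongs to N-glycans.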